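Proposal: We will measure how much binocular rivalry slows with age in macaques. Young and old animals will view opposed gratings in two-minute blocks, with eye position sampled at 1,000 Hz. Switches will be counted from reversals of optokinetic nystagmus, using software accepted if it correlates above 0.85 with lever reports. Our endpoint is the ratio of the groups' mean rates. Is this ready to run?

Review: The endpoint is a magnitude, yet the counter qualifies by correlation, which ignores scale and offset. A counter that misses a fixed share of events and invents others at a steady pace pulls high and low rates together while preserving their order. Here the slower animals would gain switches, the faster would lose them, and ageing would look milder than it is.

In humans, on evidence from one detector, nystagmus overcounts slow switchers and undercounts fast ones even at correlations near 0.9, probably for this reason. In macaques that is a suspicion, so I request a calibration. Add replay with physical reversals spanning slow and fast rates, in both age groups, and plot detected against reference rates for replay and reported rivalry. A slope h below one with a positive intercept f would indicate compression. Do not attribute it to lost brief percepts unless misses cluster there. If the groups share their errors, report (M2 − f)/(M1 − f) beside the raw ratio of measured rates. Otherwise, first correct each group with its own (M − f)/h.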